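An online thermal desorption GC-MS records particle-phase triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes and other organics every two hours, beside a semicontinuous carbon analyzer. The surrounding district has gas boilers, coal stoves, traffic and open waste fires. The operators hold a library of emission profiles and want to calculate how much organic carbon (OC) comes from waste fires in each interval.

Emissions add together in air, whichever instrument measures them. Marker i therefore has concentration C_i = Σ_j F_ij S_j, where S_j is source j's OC and F_ij is its marker-to-OC ratio. The solver minimizes Σ_i (measured_i − predicted_i)²/σ_i², with σ_i combining measurement and profile uncertainty.

Gas supplies F_gas S_gas of a PAH such as benzo[ghi]perylene. If gas is unlisted and waste fires replace that amount, they need additional OC of about

ΔS_waste = S_gas × F_gas/F_waste.

For PAH-rich gas emissions the ratio is large, so ΔS_waste can greatly exceed S_gas. Triphenylbenzene resists, but it is a single term in the sum. The solver can overpredict it to match shared PAHs and alkanes, leaving overall diagnostics nearly unchanged. Since more OC is added than removed, unapportioned OC falls.

It follows that the boilers belong in the base model, even at 1–2% of OC and without their own tracer. Leaving them out may add around half to the waste estimate. That magnitude is uncertain, so solve the same intervals again without gas and compare all sources.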